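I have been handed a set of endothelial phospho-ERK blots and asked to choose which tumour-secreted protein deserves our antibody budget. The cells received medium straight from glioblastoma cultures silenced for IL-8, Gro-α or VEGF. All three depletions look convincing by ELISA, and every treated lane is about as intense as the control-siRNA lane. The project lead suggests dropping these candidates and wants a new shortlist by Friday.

The medium went on neat, so residual ligand and redundant factors may have saturated ERK in every lane. I cannot drop anything yet. I will dilute control medium 1:5, 1:20, 1:50, 1:100 and onward if needed, then fix a dilution giving a response just under the plateau and comfortably above baseline. For IL-8, I would try 1:20 first. Each knockdown gets compared with equally diluted control before I write the shortlist. I will present both sets of blots, noting that any new difference shows a contribution only at that dose.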